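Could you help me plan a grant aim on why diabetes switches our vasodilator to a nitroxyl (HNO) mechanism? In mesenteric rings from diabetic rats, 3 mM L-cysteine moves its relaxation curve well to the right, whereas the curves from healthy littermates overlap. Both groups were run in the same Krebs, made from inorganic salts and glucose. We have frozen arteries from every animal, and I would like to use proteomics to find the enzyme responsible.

Establish the switch before paying for proteomics. In chelator-free Krebs like yours, cysteine can inhibit a known HNO donor in diabetic arteries yet fail in healthy ones. Your pattern could therefore arise with no change of mediator.

First, add 26 µM EDTA throughout, which should restore inhibition. Then, in both groups, run your drug and Angeli's salt with and without five minutes of 3 mM cysteine. Count lower potency or a lower maximum as support for HNO, short of proof. Pursue the switch only if your difference persists while Angeli's salt is inhibited in both groups.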